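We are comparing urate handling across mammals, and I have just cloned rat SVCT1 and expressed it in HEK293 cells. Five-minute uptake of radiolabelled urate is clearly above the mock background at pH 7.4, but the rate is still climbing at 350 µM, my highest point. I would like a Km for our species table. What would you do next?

Most people would add more urate at pH 7.4, but millimolar amounts resist dissolving there. Try pH 10. Human and mouse SVCT1 keep approximately normal five-minute uptake there, so don't assume losses from ionisation or stress. That evidence is slim and does not cover rat, so first compare mock-corrected uptake at 10 µM in both buffers, matching sodium and using 20 mM CAPS for pH 10. Given a ratio near one and intact cells, run an alkaline series to 1.5 mM, fit v = Vmax × S/(Km + S), and tabulate Km as a pH 10 value. Failing that, report neutral clearance.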